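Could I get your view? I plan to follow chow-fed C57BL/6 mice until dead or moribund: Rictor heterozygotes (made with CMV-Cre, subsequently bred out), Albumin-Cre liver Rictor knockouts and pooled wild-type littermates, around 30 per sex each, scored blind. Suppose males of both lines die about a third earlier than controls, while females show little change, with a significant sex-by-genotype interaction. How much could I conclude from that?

My first thought is whether males might simply lose more RICTOR. But the heterozygotes inherit one null allele in either sex, with Cre gone, and Albumin-Cre deletes in nearly all hepatocytes by adulthood in both sexes. Females would have to escape depletion in two quite different systems, which seems very unlikely. Thirty per group is ample for an effect this large, scoring is blind, and the interaction tests the sex difference directly.

So I'd conclude that reducing RICTOR shortens lifespan much more in males than in females among chow-fed C57BL/6 mice, and that losing it in the liver alone is sufficient to produce that male-biased effect.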